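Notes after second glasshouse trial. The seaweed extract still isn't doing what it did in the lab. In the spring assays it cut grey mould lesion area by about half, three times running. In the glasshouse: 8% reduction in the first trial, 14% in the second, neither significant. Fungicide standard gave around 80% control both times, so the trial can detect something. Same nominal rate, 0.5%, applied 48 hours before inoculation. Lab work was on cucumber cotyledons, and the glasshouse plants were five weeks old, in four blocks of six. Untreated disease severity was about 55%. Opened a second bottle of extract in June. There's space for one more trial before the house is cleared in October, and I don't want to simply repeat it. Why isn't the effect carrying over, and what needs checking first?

My best bet is that the extract induces resistance in soft lab cotyledons but adds little in older glasshouse plants. I should check the bottle first, though, because that's quickest.

1. I'll compare both bottles and fresh stock on cotyledons, and check which trials used which. If only the new or aged material fails, I'll replace it.
2. Alongside, I'll test lab and glasshouse plants at both ages with identical inoculum, to separate age from environment.
3. Coverage may be poorer on mature leaves, so I'll compare dipping with my usual spray, adding a wetter if dipping wins.

The last trial should compare 0.5% and 1%, applied once or three times weekly, with lighter inoculum and both controls. If nothing reaches about 30% control, I'll record it as a seedling effect and stop.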